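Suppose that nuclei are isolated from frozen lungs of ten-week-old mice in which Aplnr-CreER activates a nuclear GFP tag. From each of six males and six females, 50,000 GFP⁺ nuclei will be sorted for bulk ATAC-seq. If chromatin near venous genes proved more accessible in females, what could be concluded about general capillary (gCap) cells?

Model answer: Identity here rests on one label, and everything carrying it is measured together. Labels often reach related cell types, and at features that the majority lacks, a few relatives can supply most of the signal.

Venous nuclei would do this at venous genes. If female samples held more of them, unchanged capillaries would seem to have opened their chromatin. The result would therefore show only a difference in the labelled pool.

Aplnr-CreER marks mostly gCap cells, but about 4% of labelled cells in lung sections lie in veins and arteries, and their share of sorted nuclei is unknown. Call the sample gCap-enriched. An open Gpihbp1 locus would not establish purity, since labelled venules also express this capillary gene. Because nuclei lack the surface markers needed for tighter gates, run a single-nucleus pilot in both sexes and ask whether the difference persists within gCap nuclei.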